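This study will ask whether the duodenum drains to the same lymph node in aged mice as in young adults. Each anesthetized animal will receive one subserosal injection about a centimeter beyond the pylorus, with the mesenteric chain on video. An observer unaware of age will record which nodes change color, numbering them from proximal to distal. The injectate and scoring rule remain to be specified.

We will inject 10 µl of black Chinese calligraphy ink (AMI) and score the node reached by the darkened lymphatic at one minute, expecting the first node in young adults. This ink remains localized and drains within seconds. India ink and graphite are excluded because their lack of visible drainage would create false negatives. Evans blue and Chicago blue at 2% are excluded because their spread would implicate extra nodes. As this preference rests on limited qualitative evidence, each bottle must first produce a compact ileal deposit and a darkened vessel and node within a minute.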